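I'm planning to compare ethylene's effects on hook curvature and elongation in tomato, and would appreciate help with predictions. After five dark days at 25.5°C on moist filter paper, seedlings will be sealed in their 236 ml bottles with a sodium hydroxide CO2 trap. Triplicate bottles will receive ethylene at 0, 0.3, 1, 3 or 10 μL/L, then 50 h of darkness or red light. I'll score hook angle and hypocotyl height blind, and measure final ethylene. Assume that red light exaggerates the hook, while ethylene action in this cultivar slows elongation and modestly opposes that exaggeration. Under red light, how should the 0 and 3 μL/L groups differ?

Red light will tighten the hook in both groups, so the difference comes from the extra ethylene. A dose of 3 μL/L is well within the active range for etiolated seedlings, and 50 h allows plenty of growth in which to see its effect.

Could uniform gassing miss an effect of unequal ethylene production across the hook? For that to reverse the prediction, a local gradient would have to promote curvature. Ethylene diffuses quickly across such thin tissue, and applied gas reaches the same receptors, whose action you are assuming opposes exaggeration. Even if a gradient helped bend the hook, swamping it would also reduce curvature. Your zero bottles will accumulate some of the seedlings' own ethylene, which your final readings will quantify.

Under red light, expect the 0 μL/L group to have taller hypocotyls and the more exaggerated hooks. The 3 μL/L group should be clearly shorter, with modestly less curvature, although its hooks should still be exaggerated relative to the matching dark controls.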